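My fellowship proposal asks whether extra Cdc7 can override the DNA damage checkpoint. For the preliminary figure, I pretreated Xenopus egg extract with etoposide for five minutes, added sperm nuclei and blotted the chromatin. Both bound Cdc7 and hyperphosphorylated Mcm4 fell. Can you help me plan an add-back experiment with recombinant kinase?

Sperm chromatin loads topoisomerase II rapidly as it decondenses, and any etoposide already present traps the enzyme there. Nuclei then remain small and recruit less Cdc7, even with the checkpoint blocked. Your add-back might merely compensate for that side effect. Cdc7 usually exceeds what is needed, so your Mcm4 change, even if caffeine reverses it, probably requires both lost kinase and checkpoint-driven dephosphorylation by PP1.

Rebuild the figure with etoposide given about 30 minutes after sperm at 23 °C, when microscopy shows nuclei. Include 0- and 15-minute treatments, vehicle controls and matching tubes with 5 mM caffeine. At 40, 60 and 90 minutes after sperm, examine nuclear size and chromatin-bound topoisomerase II, Cdc7, PP1 and Mcm4. Express the signal in the upper half of the Mcm4 band as a percentage of the whole.

If late treatment activates the checkpoint yet spares Cdc7, revise the aim before purifying protein. Other groups' findings are mixed, so check this in your own extracts before writing it into the proposal.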